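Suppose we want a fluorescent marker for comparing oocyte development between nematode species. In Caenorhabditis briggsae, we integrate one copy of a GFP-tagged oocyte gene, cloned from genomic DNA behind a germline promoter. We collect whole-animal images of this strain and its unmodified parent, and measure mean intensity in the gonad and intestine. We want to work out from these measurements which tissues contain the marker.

Begin with how light arises. Gut intensity is I = A + T, where A is autofluorescence plus background and T comes from the tag. Reading only the promoter amounts to assuming T = 0. Yet transcription responds to the whole construct. In C. elegans, a single-copy germline transgene can also be expressed in the intestine, possibly through intronic GATA-factor sites. Whether that happens here must be tested.

Can sequence decide it? Introns of total length L offer about L positions on each of two strands. With match probability p per position, given the base composition, chance supplies about 2Lp sites. Matches therefore only nominate tissues.

We must instead estimate T. Untagged animals have T = 0, so at equal age and imaging settings their mean estimates A. Hence T is approximately I minus the untagged mean. Use exposures that reveal dim tissue. Because A varies among animals, T must stand out against that variation. If it does, is specific to the GFP channel and recurs across independent insertions, the intestine probably contains the marker too.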